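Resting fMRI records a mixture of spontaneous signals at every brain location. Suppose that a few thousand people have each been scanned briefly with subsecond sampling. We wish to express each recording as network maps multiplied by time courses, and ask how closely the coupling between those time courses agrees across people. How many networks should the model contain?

Let a network contain signals a and b. A coarse mode reports x = ua + vb, with person-specific weights. Conditioning on x cannot generally remove both signals, so leftovers create variable, spurious partial correlations. Modelling both requires extra modes.

Therefore raise stochastic PROFUMO from 25 to 100–150 modes, which supplements broad networks with overlapping subcomponents. This probably explains its sparser, much more consistent connectivity, even from short scans. Count genuine surviving modes, since classic PROFUMO may keep about 40 and switching alone can fail. Recheck agreement without the group prior, which may contribute.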